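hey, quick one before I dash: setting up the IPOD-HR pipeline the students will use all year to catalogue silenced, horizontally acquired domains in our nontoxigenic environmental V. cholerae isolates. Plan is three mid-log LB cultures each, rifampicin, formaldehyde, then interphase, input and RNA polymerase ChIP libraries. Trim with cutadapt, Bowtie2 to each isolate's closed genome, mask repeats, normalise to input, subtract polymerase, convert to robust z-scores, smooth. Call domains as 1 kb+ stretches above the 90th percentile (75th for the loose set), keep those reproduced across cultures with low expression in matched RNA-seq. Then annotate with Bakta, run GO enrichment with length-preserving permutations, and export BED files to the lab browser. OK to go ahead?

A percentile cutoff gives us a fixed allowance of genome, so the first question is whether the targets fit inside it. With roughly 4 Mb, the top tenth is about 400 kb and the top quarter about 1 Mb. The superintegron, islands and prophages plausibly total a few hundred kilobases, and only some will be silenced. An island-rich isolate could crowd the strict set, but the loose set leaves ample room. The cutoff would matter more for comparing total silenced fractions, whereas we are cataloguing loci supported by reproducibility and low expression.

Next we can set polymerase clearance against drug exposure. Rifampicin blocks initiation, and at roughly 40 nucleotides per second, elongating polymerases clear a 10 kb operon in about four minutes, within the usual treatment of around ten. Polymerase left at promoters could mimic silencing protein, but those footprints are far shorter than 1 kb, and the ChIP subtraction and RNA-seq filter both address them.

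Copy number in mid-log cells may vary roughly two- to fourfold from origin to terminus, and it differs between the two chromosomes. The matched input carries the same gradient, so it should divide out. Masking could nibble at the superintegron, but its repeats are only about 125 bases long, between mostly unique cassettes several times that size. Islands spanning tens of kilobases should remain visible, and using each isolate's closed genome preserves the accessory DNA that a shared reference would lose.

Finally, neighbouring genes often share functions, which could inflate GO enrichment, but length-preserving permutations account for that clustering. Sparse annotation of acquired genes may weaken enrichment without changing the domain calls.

All of this assumes that the targets lie in the upper tail at all. What does a high score actually measure? It measures recovery at a phenol-chloroform interphase, which depends on how a crosslinked complex partitions as well as on how much protein is bound. DNA densely coated with a silencer could partition elsewhere and come out depleted. Nothing in the plan establishes which way H-NS-bound DNA behaves in these V. cholerae isolates.

If it is depleted, the AT-rich acquired islands will form broad troughs, and neither the 90th nor the 75th percentile will capture them. Replicates would agree on the omission, and RNA-seq only filters what has already been called. We could still get a plausible list of quiet domains, so the students might work all year without noticing that their main targets were missing.

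I would make two changes before going ahead. First, we run the same 1 kb caller on scores multiplied by −1, with recomputed thresholds, keeping negative domains as a separate class under the same filters. Second, we require those troughs to be present in well-covered interphase-versus-input tracks before polymerase subtraction, which can itself create dips. Where the known silenced islands fall will then tell us which class holds our targets.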